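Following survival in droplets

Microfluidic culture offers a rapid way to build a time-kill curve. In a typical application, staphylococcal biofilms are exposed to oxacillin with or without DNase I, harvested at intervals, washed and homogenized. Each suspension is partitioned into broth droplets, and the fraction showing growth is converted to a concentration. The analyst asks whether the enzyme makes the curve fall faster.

The Poisson conversion estimates growth-forming particles, however many cells each contains. By separating aggregates that outlast homogenization, DNase spreads survivors across more droplets. Its curve may consequently match or exceed the oxacillin curve despite greater killing.

Collect parallel curves for enzyme alone and vehicle, looking for an enzyme-driven increase, and examine aggregation before loading at each time point. If it varies between treatments, briefly digest all washed samples until recovery stops rising and particle sizes match. Establish that digestion leaves dispersed cells viable. Only then do overlapping curves indicate no detectable added killing.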